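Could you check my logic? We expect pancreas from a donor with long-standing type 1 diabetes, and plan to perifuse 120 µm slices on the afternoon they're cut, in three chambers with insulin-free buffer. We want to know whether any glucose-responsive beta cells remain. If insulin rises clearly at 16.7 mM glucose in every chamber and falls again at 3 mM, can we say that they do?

You'll be testing tissue within hours of injuring it, when cells may be showing their reaction to the procedure as much as their ordinary behaviour. In human slices, cutting weakens the insulin response to glucose for a time, probably through stress. Anyone wanting the size of a donor's baseline response should therefore allow about 24 hours in well-oxygenated culture.

For that effect to mislead, the conclusion has to depend on how large the response is, or on its absence. Yours depends on its presence. Damaged cells can leak insulin, but leakage wouldn't follow glucose up and back down in every chamber. Your response may well be blunted, and it would still have to come from responsive cells. Run the slices that afternoon as planned, and if you see that pattern, report that glucose-responsive beta cells remain.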